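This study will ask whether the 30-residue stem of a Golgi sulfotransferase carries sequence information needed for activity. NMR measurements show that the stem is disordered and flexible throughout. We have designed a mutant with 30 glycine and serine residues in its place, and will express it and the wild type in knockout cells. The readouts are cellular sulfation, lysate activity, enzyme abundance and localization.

Equal residue counts are misleading when a flexible linker replaces a helix, because maximum reach rises from about 1.5 to 3.5 Å per residue. Such a swap calls for several lengths, including one near half the native count. This stem, however, is already a flexible chain. Thirty replacement residues will have about the same reach, so we will proceed with the single matched construct.

The primary comparison will be lysate activity divided by enzyme abundance, expressed relative to wild type across independent transfections. Abundance will include cleaved forms likely to retain the complete catalytic domain. Cellular sulfation will show whether the enzyme also works in intact cells, and untransfected knockout cells will define the background.

If the mutant performs like wild type, we will conclude that the native sequence is unnecessary for activity at the expression level tested. A reproducible deficit will point to a contribution from the stem's sequence or composition. We will then use colocalization with Golgi and endoplasmic reticulum markers to assess whether trafficking is involved. Neither outcome will be used to make claims about stability or assembly.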